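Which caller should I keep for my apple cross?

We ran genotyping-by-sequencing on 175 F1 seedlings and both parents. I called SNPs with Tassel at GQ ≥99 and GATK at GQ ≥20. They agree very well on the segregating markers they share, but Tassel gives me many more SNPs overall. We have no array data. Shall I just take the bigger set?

Best answer: Find out where the extra SNPs fall first. Overcalling heterozygotes turns monomorphic sites into rare-allele SNPs, which your comparison never examined. Callers can differ tenfold or more there while tying on real markers, and GQ 99 is no guarantee.

In each full output, drop bad samples, repeats, fixed alternative sites and sites under 80% called. For n called trees, calculate Ho = heterozygotes/n and MAF = minor allele copies/(2n). Then keep separate error counts:

- At Ho <0.2 (AA×AA), count all calls containing the minor allele. This is your crucial missing number.
- At Ho 0.2–0.8 with MAF ≤0.37 (AA×Aa), count minor homozygotes and inconsistent parents.
- At Ho 0.2–0.8 with higher MAF (Aa×Aa), count homozygous parents.
- At Ho >0.8 (AA×aa), count homozygous seedlings and heterozygous parents.

Repeat over several GQ cutoffs, and compare the callers where they deliver equally many calls in the middle two classes. Evidence on particular programs is limited and comes from old versions, so let your own counts decide.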